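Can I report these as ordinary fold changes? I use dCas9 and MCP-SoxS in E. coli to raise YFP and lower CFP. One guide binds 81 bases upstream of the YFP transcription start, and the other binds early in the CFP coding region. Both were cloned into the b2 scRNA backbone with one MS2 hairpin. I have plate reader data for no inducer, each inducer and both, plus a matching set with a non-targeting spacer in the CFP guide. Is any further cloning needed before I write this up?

You can use ordinary fold changes, and nothing you describe calls for recloning.

The design that causes trouble pairs an MS2 scaffold RNA with a plain sgRNA on the same dCas9. The plain guide appears to take up the protein more readily, so it can wipe out much of the activation even with no site to bind. That explanation comes from modelling, and experience varies between labs. Your guides both use the b2 backbone, so that mismatch is absent. The hairpin on your CFP guide is fine too, because a complex bound downstream of the promoter can repress despite recruiting SoxS.

Work through the data as follows.

1. Subtract the medium blank from the fluorescence and optical density readings. Choose the same growth phase for every condition.
2. Divide fluorescence by optical density, then subtract the corresponding value for cells without fluorescent proteins.
3. Calculate fold activation as YFP with the activating guide induced divided by YFP with neither induced.
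4. Calculate fold repression as CFP with neither guide induced divided by CFP with the repressing guide induced. This also confirms that your chosen position works.
5. Calculate both ratios for the doubly induced cultures, using the same uninduced baseline, and show them beside the single-guide values.
6. Use your non-targeting set to check independence in your own strain. Inducing that guide should leave YFP activation unchanged. Even identical scaffolds can saturate dCas9 at high expression, so if YFP falls, use less of that guide's inducer and confirm that the real guide still represses CFP adequately.
7. Report the mean and spread across independent cultures, together with the inducer concentrations and growth curves.

If the control is flat, you can read the YFP rise and the CFP fall as the effects of their respective guides and write them up that way.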